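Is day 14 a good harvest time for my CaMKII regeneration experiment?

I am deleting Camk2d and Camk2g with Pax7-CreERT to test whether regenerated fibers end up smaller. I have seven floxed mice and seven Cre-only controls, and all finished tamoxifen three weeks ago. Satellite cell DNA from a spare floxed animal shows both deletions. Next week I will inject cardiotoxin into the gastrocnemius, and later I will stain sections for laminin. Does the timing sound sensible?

The detail that stands out is that your satellite cells have had little reason to divide since tamoxifen. In quiescent cells, CaMKII protein can outlast its genes by at least three months. Your mice could thus start regenerating with kinase on hand, pulling the result toward no difference even if you postponed.

Day 14 is fine, but count it from a second injury. Use next week's injection to drive the divisions that deplete the protein, and give both groups eight weeks to rebuild the muscle. Add a parallel cohort now, so that you can isolate myoblasts from their regenerated muscles and blot for CaMKII. If signal remains in the mutants, investigate fibroblasts or cells that escaped recombination. If it is gone, reinject the same gastrocnemius in your main cohort and harvest two weeks later.

Quantify entire sections, as the reduction may be little more than a tenth. Check fiber size and Pax7 counts before reinjury too, and avoid claiming a self-renewal defect from size alone. The persistence evidence is preliminary, but you can test it by blotting freshly sorted cells before any injury.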